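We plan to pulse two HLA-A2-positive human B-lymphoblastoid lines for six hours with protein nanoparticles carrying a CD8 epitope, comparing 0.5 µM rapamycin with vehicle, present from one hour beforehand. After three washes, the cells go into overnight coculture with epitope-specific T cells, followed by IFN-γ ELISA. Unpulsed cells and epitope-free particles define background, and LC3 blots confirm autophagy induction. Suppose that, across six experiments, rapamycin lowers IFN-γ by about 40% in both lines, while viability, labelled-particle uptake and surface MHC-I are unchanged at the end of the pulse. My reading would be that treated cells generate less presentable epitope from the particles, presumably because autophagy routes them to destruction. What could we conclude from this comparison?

Six experiments in two lines would make the drop believable, and unchanged viability, uptake and MHC-I argue against dying cells, less antigen going in or a general loss of class I. But IFN-γ is the T cells' output, so reading it as epitope supply assumes that they are equally responsive in both arms.

Would three washes ensure that? They remove rapamycin from the medium, but it is lipophilic and accumulates in cells, bound to abundant FKBP12. Suppose a well holds 100,000 cells of about a picoliter each, retaining a few micromolar drug. That is enough for roughly a nanomolar in 200 µL, and rapamycin can act below that. Even partial release overnight, right beside the T cells, could plausibly lower IFN-γ with no change in epitope. Your background controls wouldn't reveal it, since they provide almost no response to suppress.

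Then there's autophagy. The LC3 blots support its induction, but don't show that it destroys the particles. Inhibiting mTOR also alters translation and could change how well the B cells stimulate, so even an effect confined to them wouldn't establish that route.

What would separate these? Adding rapamycin-treated, washed, antigen-free cells to cocultures of untreated, particle-pulsed cells and T cells would test for transferred suppression, compared with adding vehicle-treated cells. Loading treated and vehicle cells with a subsaturating titration of the minimal peptide would bypass processing, so a similar drop there would point downstream of epitope generation.

As it stands, you could conclude that pretreating the presenting cells with rapamycin lowers coculture IFN-γ by about 40%, with drug carryover a serious alternative to your reading. I'd run those two controls before claiming reduced epitope generation, and leave autophagic destruction as a hypothesis.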